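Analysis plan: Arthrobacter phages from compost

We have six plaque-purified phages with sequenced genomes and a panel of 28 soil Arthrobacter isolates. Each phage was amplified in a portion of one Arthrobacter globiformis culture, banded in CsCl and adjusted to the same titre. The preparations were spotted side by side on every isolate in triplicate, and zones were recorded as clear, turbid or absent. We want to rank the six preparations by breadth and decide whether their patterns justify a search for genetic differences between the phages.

The natural first move is to count the isolates each preparation inhibits and set the patterns beside the genomes. That is the right analysis here.

It would mislead if the phages had been grown on different strains. The last host can shift a spot-test range severalfold without altering the phage's sequence, so a host effect could pass for a genetic one. Our six preparations all came from one culture, and the producing strain cannot explain differences among them.

We will therefore proceed with the existing plates.

1. Rank preparations by the fraction of the 28 isolates inhibited, first including turbid zones and then using clear zones alone. Repeat spots whose replicates disagree.
2. Calculate pairwise Dice similarity, 2c/(a+b), where a and b count the isolates each preparation inhibits and c counts those shared.
3. Compare the genomes of phages with contrasting patterns to identify candidate genes.
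4. Plate dilutions on the isolates that distinguish them, since concentrated spots can clear without phage replication.

The report will name the propagation strain alongside the ranking.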